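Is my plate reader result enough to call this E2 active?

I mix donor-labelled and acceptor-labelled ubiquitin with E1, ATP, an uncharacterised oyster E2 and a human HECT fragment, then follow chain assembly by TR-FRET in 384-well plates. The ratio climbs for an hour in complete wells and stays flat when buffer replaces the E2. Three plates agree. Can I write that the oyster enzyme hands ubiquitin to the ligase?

Not yet. Your buffer wells lack the protein as well as its chemistry, and FRET reports chains however they arose. A shortened HECT ligase can build chains when given an E2 that cannot hold ubiquitin, yet stay quiet with no E2. More plates would reproduce that error. The effect is sparsely documented and unexplained, so check your own fragment.

1. Change the E2's catalytic cysteine to alanine. Avoid serine, which can still accept ubiquitin. Purify the mutant as you did the original and check its fold, for example by circular dichroism.

2. Give each form, at 2.5 µM, up to ten minutes at room temperature with 300 nM E1, 20 µM ubiquitin and 5 mM ATP in magnesium buffer. Leave out ligase and partners, which can drain the thioester. On a nonreducing gel, only the wild type should gain a band about 8.5 kDa higher, and DTT should remove it.

3. Repeat the plate with both forms at the same concentration. This is the comparison that matters most. Add wells missing E1, E2, ligase or ATP, and blot reduced samples for ubiquitin.

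4. If you have a compatible RING ligase, try both forms with it, since RINGs depend on the E2 to do the chemistry.

5. If your E2 resembles Ubc13, run the ligase reactions with and without its variant partner, whose effect differs between labs. Check a gel for monoubiquitination and free chains, including di-ubiquitin near 17 kDa, before calling any flat well inactive.

You can write your sentence if the wild type charges and the signal needs its cysteine. If mutant wells also climb, your E2 may still work, but this assay cannot tell you. Try earlier readings, less enzyme or full-length ligase, or purify the charged E2 and watch it discharge onto the ligase without E1.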